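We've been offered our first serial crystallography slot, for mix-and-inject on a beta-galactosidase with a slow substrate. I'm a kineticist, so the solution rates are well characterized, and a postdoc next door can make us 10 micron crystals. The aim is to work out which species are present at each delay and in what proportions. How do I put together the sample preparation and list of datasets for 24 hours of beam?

Plan on a resting dataset and about five well-populated delays, chosen from kinetics in crystals, which can differ from solution.

1. Beforehand, quench-assay the slurry in mother liquor and test diffraction.
2. Agree quantities with the injector team, expecting hundreds of milligrams of protein. Filter the slurry through 20 micron mesh and prevent settling.
3. Aim for mixed substrate above both ten times Km and the crystal's active-site concentration. Diffusion will blur delays below roughly tens of milliseconds.
4. Allow four hours for setup, two for buffer-only mixing, fourteen for delays and four spare.
5. Collect the predicted intermediate peak first, then the endpoint, rise, decay and earliest delay, with 10,000 to 20,000 indexed patterns each.

Watch difference maps live, and sacrifice delays before pattern counts. Species below about 20 percent will be hard to quantify.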